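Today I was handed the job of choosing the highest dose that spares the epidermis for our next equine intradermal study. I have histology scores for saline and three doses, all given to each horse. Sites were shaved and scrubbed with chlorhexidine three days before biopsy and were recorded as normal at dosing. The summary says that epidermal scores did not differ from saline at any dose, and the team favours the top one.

Before choosing, I need the raw saline scores. Matching saline is reassuring only if those sites had an intact epidermis. Shaved, scrubbed horse skin can look normal yet carry microscopic ulcers and dermatitis days afterwards, so I cannot assume that three days healed it. Every dose might score alike because preparation injury swamps its effect.

I will request a blind reread, with separate scores for epidermis, papillary dermis and reticular dermis, and compare each dose with the same horse's saline site. I will also ask for any prepared, uninjected samples. Ulcers exceeding the background count against a dose. If ulcers are similar throughout, my answer must be that these data identify no dose as safe for the epidermis.

Calprotectin cell counts could help compare dermal inflammation, but they cannot settle the epidermal question.

For that, I would propose a repeat with gentle clipping, shaving only at biopsy, and both uninjected and untouched controls. This fix is unproven, so pilot biopsies must show intact control epidermis before we base a dose on it.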